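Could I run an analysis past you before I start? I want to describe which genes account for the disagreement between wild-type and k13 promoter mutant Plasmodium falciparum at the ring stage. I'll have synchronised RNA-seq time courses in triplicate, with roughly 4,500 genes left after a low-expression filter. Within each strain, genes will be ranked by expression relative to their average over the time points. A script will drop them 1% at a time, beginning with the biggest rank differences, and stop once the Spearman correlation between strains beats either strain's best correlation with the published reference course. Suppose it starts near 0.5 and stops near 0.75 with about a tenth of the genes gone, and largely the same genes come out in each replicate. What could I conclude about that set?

You could conclude that those roughly 450 genes are the main reproducible contributors to the ring-stage disagreement, and that without them the strains agree as well as your reference benchmark requires.

Would any shorter list do as well, though? No, because Spearman correlation doesn't systematically rise as genes are removed. Dropping a random tenth of 4,500 would leave it near 0.5, give or take roughly 0.01. Yours rises because you remove the most discordant genes. That part is built into the method and would happen with noisy data too, so the rise itself isn't a significance test, but finding those genes is exactly your descriptive aim.

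What persuades me is getting largely the same genes in each replicate. If random noise were choosing them, two lists would share only about a tenth of their members. So go ahead, and report the recurring genes with the direction of each rank shift, describing them as the genes whose relative ring-stage expression differs most between the strains, with the set's size defined by your stopping rule.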